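The inhibitor BES is meant to reveal how much of a lake's methane comes from methanogenic microbes, by silencing them. In oxygenated water it can also stimulate methane production, possibly by photosynthetic bacteria, so subtraction undercounts the methanogens.

Aminooxyacetate is meant to stop a bacterial enzyme from making hydrogen sulfide. Yet treated cultures can release more gas, probably because related enzymes that consume sulfide are blocked too. Both readouts may combine the intended action with an unintended one.

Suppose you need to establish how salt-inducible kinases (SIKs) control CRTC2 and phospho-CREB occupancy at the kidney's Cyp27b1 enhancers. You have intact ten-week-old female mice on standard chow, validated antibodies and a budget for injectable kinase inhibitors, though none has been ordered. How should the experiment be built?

An injected inhibitor also has a second way to reach this readout, through the animal's hormones. YKL-05-099 can raise parathyroid hormone (PTH), which acts upstream of SIKs and probably causes the accompanying hormone-sized phospho-CREB increase. Kidney SIKs would then get too much credit. Not every lab sees PTH rise, so test for it.

1. Compare matched vehicles, PTH, YKL-05-099 at 30 mg/kg and the unrelated SK-124, which can recruit CRTC2 while raising neither PTH nor phospho-CREB.
2. Follow PTH and the suppressor FGF23 from 30 minutes to 24 hours, including hours one and three.
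3. Collect kidneys 30 minutes after PTH and an hour after inhibitors.
4. Provided both inhibitors recruit CRTC2, classify effects confined to PTH and a PTH-raising drug as probably indirect.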